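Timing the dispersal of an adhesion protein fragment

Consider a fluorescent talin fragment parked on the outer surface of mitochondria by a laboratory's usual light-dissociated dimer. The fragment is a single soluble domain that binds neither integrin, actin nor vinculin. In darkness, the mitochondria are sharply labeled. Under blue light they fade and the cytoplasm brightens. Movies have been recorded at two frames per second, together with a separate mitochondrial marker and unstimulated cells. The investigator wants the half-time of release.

Begin by tracing whether force passes through the dimer, because this decides whether the switch needs any mechanical qualification. A dimer that joins the talin head to its rod lies between integrin and moving actin. Good binding at rest says little about survival there, and a weak pair may fail before the light comes on. Such work needs a pair known to bear load, such as AsLOV2-Zdk2, preferably with V416L for dependable disruption.

This fragment has no attachment to the contractile machinery, so nothing pulls it away from its anchor. The sharp labeling in darkness already shows that binding is adequate. Keep the existing dimer and analyze the movies in the standard way.

First, outline the mitochondria in each frame using the separate marker. An outline drawn from the fragment's own signal would shrink as that signal fades. Choose a nearby cytoplasmic region as well, and subtract the cell-free background from both.

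Second, divide the mean mitochondrial intensity by the mean cytoplasmic intensity to inspect the response. This ratio should remain steady in unstimulated cells. If it falls, check whether the imaging light is operating the switch.

Third, for fitting, take the mitochondrial intensity minus the cytoplasmic intensity, and correct for bleaching with the whole-cell signal. Divide by the average before stimulation to obtain a curve F(t) that starts at one.

Fourth, fit F(t) = P + (1 − P) exp(−kt), where P is the plateau and t is measured from the onset of light. The half-time is ln(2)/k. Inspect the residuals, and make sure that several frames fall within the decline.

Finally, fit each cell separately and report the spread across independent cultures, along with the illumination settings. The result is an apparent release half-time that includes switching, rebinding and diffusion. It requires no force calibration or redesign.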